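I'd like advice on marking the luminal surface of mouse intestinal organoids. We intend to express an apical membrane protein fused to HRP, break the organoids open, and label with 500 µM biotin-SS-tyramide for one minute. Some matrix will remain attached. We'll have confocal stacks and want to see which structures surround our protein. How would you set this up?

Check where the biotin lands before committing to that dose. In fly follicle cells, it makes apical baits label chiefly the distant basement membrane, and less substrate or time corrects this. Whether organoids behave likewise is unsettled.

Compare 500, 50 and 10 µM for one minute, plus 500 µM for 15 seconds. Co-stain bait and biotin, and take unsaturated stacks from lumen through matrix. Include no-enzyme and no-substrate controls, though blank ones cannot show that labelling is local. Choose a condition with most biotin at your bait. If none qualifies, go gentler or look for stray HRP.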